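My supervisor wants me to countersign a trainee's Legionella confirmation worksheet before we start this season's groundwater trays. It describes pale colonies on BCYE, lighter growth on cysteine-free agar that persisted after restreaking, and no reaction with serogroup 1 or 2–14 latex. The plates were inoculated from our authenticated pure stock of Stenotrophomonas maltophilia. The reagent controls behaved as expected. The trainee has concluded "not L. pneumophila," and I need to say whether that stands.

The ordinary response is to accept the rejection, and here that is correct. I would hesitate over an unknown environmental isolate with typical Legionella colonies, weak growth without cysteine and negative latex, because real L. pneumophila can show all three. That would stay presumptive until mip qPCR or MALDI-MS resolved it.

These plates, however, came from an authenticated S. maltophilia stock. Its identity is already established, and it is expected to grow without added cysteine. I'll countersign the worksheet as written, with no further testing.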